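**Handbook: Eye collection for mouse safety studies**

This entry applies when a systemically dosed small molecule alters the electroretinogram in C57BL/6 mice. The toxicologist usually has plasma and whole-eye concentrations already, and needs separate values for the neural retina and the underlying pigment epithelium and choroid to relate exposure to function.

1. Sample ocular fluids after euthanasia but before enucleation, to avoid collapsing the globe.
2. Immerse the eye in 10% neutral buffered formalin at room temperature, because unfixed retina retains pigment whose bound drug inflates results.
3. Pilot timings around 90 minutes and inspect separation histologically, since that duration comes from rats. Underfixed tissue stays soft, and overfixed tissue crumbles.
4. Quarter the eyecup, lift the retina and reject heavily pigmented pieces, since traces matter.
5. Compare unseparated posterior tissue with the fresh opposite eye. Expect little loss, but confirm it, especially in albinos, where readings may halve.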